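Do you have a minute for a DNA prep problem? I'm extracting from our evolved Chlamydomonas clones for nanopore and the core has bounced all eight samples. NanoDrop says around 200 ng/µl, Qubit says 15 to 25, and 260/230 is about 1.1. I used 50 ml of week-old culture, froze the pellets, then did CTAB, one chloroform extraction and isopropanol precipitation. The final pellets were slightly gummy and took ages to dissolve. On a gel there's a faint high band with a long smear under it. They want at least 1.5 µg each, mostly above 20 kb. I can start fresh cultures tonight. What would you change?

I'd harvest younger cells and clean up more thoroughly. Gummy pellets and low 260/230 suggest polysaccharide, while the tenfold NanoDrop excess is probably mostly RNA. Trust the Qubit.

- Grow 100 to 200 ml to about 2 to 4 million cells/ml, usually three days in TAP. Old cultures accumulate starch and degraded DNA. Extract fresh, splitting each pellet between tubes.
- Lyse in 2% CTAB with 1.4 M NaCl and proteinase K at 55 to 60 °C for an hour, using about 5 ml per 50 ml of culture.
- Extract with chloroform, treat with RNase A (100 µg/ml, 37 °C, 30 minutes), then extract again, leaving the interface behind.
- Precipitate with 0.7 volumes of room-temperature isopropanol. Spool the DNA if possible, since spinning brings down polysaccharide. Wash twice in 70% ethanol, dry briefly and dissolve overnight in 10 mM Tris, pH 8.
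- Use wide-bore tips and gentle inversion throughout.

Try two clones first, keeping the others growing. Aim for 260/230 near 2 and NanoDrop within about 1.5 times Qubit. If the prep is still gummy, use a Qiagen Genomic-tip. If it's clean but smeared, use a Short Read Eliminator kit, starting with 4 to 5 µg to allow for losses.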